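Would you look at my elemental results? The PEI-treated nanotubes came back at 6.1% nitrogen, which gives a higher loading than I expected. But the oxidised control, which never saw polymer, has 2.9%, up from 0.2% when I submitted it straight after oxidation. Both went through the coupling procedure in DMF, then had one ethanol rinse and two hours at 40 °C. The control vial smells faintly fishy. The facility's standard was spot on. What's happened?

Most likely both samples still contain DMF. Oxidised nanotubes hold it tightly, and one rinse and two hours at 40 °C won't remove it. DMF is 19% nitrogen, so about 14% by mass would explain the control's rise. The fishy smell fits dimethylamine, a DMF breakdown product that can also stay behind as a salt on the acid groups.

The other candidate is the coupling chemistry, if the control received those reagents too. EDC, its urea and amine bases all carry nitrogen. Most of this washes out, but carbodiimides can also leave covalently bound N-acylurea.

Redisperse both samples fully for each wash, with brief bath sonication. Wash twice with 0.01 M HCl to release amine salts, then with water, dilute sodium bicarbonate to return the PEI to mostly free base, water until neutral, and three times with ethanol. Dry under vacuum at 60 to 80 °C overnight, continuing to constant mass. Resubmit in duplicate alongside the original oxidised tubes, keeping the vials sealed because PEI picks up water and carbon dioxide.

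If the control returns to about 0.2%, it was removable residue. If it levels off higher, suspect bound byproducts, and use fresh DMF and NHS with your carbodiimide next time. For a quick check before resubmitting, soak a few milligrams of the control in D2O, filter, and run a proton NMR. DMF shows a formyl signal near 7.9 ppm and two methyl singlets near 2.9 and 3.0, while dimethylammonium appears near 2.7.

Don't report the current loading. With PEI at about 32.5% nitrogen, your result implies 18% polymer against the original baseline, or roughly 11% against the control. Even that is only a guide, because the two samples needn't retain the same amount of residue. Once they're clean, calculate the PEI fraction as (sample N minus control N)/(32.5 minus control N), and cross-check by TGA under nitrogen if the control stays high.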